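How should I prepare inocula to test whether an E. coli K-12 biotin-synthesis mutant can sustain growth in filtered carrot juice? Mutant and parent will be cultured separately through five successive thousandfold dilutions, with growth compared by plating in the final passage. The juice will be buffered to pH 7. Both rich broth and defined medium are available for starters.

Acidity is the usual worry with juice, but you are buffering yours.

Moving a vitamin mutant between media does raise the question of what it brings along. Cells retain reusable cofactors through washing, which is probably why Listeria menaquinone mutants that look deficient in broth multiply normally for hours in macrophages. Short assays like that need a cofactor-limited starter and an add-back control. The effect requires few enough divisions for the inherited supply to remain useful.

Your five passages demand about fifty doublings, diluting the original biotin roughly a million billionfold. No starter could stock enough to support the final passage.

Use ordinary overnight cultures in rich broth. Wash them, match their starting densities and run the transfers as planned, with no depletion step. If the mutant still keeps pace at the end, the deleted step is dispensable in your juice.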